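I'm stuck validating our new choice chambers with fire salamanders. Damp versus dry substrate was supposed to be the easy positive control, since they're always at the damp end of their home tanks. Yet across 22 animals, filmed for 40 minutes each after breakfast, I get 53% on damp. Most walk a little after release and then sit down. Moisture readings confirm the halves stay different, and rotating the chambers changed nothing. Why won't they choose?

Most likely they haven't had enough active time to choose. Fire salamanders are nocturnal, so 40 morning minutes mostly records where they stop after handling, which can average near 50% despite a strong preference. Their home tanks reflect many hours of choosing.

- Run them for about 24 hours, with infrared at night, at about 15°C, discarding the first hour. Scoring one position every 15 minutes should do, as duration matters more than frequency. Test before feeding, since a meal encourages sitting.
- If they roam but remain indifferent, humid air may make the dry half comfortable. Use mesh lids, watching for dehydration.
- If they hug the walls, put identical hides on both halves.

First check your videos for midline crossings. Few crossings, with animals staying where they first stopped, would support inactivity. Then pilot six before changing the chambers. How long they need is uncertain, so plot hourly and cumulative occupancy, extending to 48 hours if the estimate is still drifting.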